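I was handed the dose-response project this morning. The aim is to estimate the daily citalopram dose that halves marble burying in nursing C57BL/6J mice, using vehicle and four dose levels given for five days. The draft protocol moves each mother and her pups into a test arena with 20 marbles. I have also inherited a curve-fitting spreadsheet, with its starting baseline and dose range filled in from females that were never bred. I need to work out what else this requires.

My curve needs somewhere to fall from. Mothers with pups bury around one marble, whether at home or in an arena, and I cannot usefully measure half of that. I will keep litters warm and out of earshot during acclimation and testing, after checking in untreated mothers that this lifts burying.

The spreadsheet defaults must go too. Repeated dosing at 5 mg/kg/day can push separated mothers almost to zero without affecting unbred females. I will include lower doses and take my baseline from separated mothers given vehicle.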